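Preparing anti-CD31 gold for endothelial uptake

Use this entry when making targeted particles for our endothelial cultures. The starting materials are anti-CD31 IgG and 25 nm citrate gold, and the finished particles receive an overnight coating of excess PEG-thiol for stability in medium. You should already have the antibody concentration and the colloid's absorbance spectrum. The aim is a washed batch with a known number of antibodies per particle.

1. Treat IgG overnight with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (2.5 linkers per antibody, pH 8.6, 4 °C). This sulfur anchor keeps approximately half your input.
2. Combine with gold for two hours, backfill, and wash. Without the anchor, this can leave no detectable antibody, even if you add it first at partial coverage.
3. Carry untreated IgG through as well, since outcomes differ between labs and yours needs checking.
4. Quantify both batches by SDS-PAGE after DTT stripping, and record antibody moles per mole of particles, because input does not establish retention.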